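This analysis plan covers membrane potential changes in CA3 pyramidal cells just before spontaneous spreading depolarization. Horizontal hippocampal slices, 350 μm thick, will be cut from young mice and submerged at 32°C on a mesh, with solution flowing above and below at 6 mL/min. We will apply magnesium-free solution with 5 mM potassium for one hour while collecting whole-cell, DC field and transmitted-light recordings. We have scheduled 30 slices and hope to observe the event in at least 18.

Spontaneous spreading depolarizations arise when magnesium removal increases excitation in a susceptible preparation. They are scarce in submerged rat slices, which mostly give seizure-like events, and uncommon in mouse slices perfused only from above. Our slices come from mice and receive flow on both sides, so neither limitation applies, and we will proceed as scheduled. An incidence near 80% predicts about 24 positive slices. We will identify each wave by its large DC shift and travelling optical front, align the membrane potential to its onset, and summarize by animal.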